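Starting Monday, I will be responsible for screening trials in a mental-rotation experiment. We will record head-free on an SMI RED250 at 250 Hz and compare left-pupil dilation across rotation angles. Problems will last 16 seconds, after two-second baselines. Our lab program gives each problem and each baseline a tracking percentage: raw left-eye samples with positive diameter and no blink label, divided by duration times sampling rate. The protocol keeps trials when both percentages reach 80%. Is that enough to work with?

Before trusting a tracking percentage, I want to know what it treats as success.

I remember where such numbers go wrong. With a head-free RED250, the manufacturer's BeGaze software labels long stretches of missing pupil data as blinks, and its tracking ratio does not subtract them. Many trials with long gaps get through, and an almost perfect score can conceal the absence of about a third of one eye's signal. Anyone screening on that figure has to return to the raw samples for every trial and baseline.

Our figure is built from those samples already. It uses the left eye, which is the eye I will analyze. A zero earns no credit, and neither does a sample labeled as a blink. The denominator is the number of samples there ought to be. So this percentage is the actual coverage.

The arithmetic bears that out. A problem should contain 16 × 250 = 4,000 samples. If the pupil vanished for five seconds, 1,250 would be lost, and the score could be no higher than about 69%. That trial would fail whatever the gap was called. A passing problem has at least 12.8 seconds of measured pupil before trimming, and a passing baseline has at least 400 of its 500 samples. Counting again would only reproduce the program's answer.

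That leaves the routine work:

1. I will keep trials in which both the problem and its baseline reach 80%.
2. I will remove zeros and blink samples, trimming 100 ms on either side of each blink.
3. I will subtract the baseline mean from the problem mean, then average by participant and rotation angle.
4. I will report the exclusions and the usable seconds after cleaning.

The percentage measures what I need, so I am following the protocol as written.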